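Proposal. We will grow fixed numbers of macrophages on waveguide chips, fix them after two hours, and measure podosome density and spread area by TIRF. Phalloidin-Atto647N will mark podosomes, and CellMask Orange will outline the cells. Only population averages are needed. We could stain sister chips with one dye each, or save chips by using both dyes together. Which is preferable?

Review. Your target is a bright dot at a surface, and one option mixes probes. Mixing can generate deposits that single probes do not, and near-surface imaging displays them alongside real dots.

With tissue sections on waveguides, phalloidin plus CellMask leaves dense spots that are absent with phalloidin alone. The pairing is responsible, rather than Atto647N, though the mechanism is unknown. For cultured cells this is only a suspicion, but such spots would inflate your podosome counts.

Choose sister chips, keeping their solutions apart, since averages don't require both signals in one cell. Membrane dye binds the chip, so illuminate through the waveguide until the cell-free background stops falling before you record outlines. If you later want to combine the stains, first compare phalloidin alone with the pair at identical settings. Extra spots with the pair, especially between cells, would mean that they must stay apart.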